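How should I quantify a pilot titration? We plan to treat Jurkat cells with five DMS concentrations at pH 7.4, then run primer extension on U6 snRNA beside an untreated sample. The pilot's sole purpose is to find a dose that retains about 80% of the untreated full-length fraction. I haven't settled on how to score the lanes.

Cell-made RNA can contain altered bases that sequence normally but react differently, which matters whenever you explain an individual band. Reproducible U stops may thus be pseudouridines mistaken for unusual folding. Reports are mixed, so assigning such bands calls for a CMCT check.

Those stops may well occur in your lanes, but you are assigning none. A stop removes one full-length product whatever base causes it, so its identity cannot change your answer.

Use ordinary whole-lane densitometry on an unsaturated image. Divide the full-length signal by all extended products, excluding free primer. Express that fraction relative to the untreated lane, and choose the dose nearest 0.8.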